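When does a cell label stop meaning what it says? In fly ovaries, a green reporter designed to reveal mutant cells can also appear in non-mutant ones as egg chambers mature, probably because its off switch is overwhelmed. The mutants are consequently overcounted.

In mouse gut, a surface-marker recipe that identifies dendritic cells adequately in the small intestine also gathers up a group of macrophages in the colon. A change of stage in one case, and of place in the other, takes a dependable rule beyond its limits.

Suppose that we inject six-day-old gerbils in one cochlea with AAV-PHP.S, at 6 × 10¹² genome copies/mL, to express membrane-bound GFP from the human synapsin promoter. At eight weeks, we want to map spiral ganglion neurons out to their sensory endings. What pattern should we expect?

Again, a rule established elsewhere is being asked to identify cells among new neighbours, some of which may satisfy it. The promoter replaces the reporter and the recipe, and inner hair cells are the unintended members. Their green membranes could be read as nerve endings, exaggerating innervation.

The analogies can't predict the extent, but it is large: after neonatal injection in gerbils, expect this vector to label most inner hair cells as well as most surviving neurons. High local dose may be responsible. To quantify both, cut roughly 220 µm sections perpendicular to the modiolus, the spiral's axis, revealing hair cell rows with the neurons that contact them. Identify hair cells by calretinin and position, and neurons by parvalbumin, then score GFP in each through confocal stacks.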